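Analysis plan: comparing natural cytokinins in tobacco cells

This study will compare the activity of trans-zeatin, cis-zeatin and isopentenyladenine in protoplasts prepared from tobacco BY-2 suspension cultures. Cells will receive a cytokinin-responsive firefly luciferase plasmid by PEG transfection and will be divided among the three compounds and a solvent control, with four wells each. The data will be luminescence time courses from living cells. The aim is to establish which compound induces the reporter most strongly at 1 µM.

The comparison will use plates read on the day of transfection. Luciferin (200 µM) will be added at 6 hours and compounds at 7, following an hour of baseline readings. We will report the ratio and difference of treated and solvent curve areas.

Overnight recovery raises hormone-independent background, which can push every ratio toward one even in responsive cells. Baseline normalization cannot repair that loss. Because this timing rests on one Arabidopsis culture, a pilot will test 4, 6 and 8 hours against overnight, and we will adopt whichever best separates treatment from solvent relative to noise.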